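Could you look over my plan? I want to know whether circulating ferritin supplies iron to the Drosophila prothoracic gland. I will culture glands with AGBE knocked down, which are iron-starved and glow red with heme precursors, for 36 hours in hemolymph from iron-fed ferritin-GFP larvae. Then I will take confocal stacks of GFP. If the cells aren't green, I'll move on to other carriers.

Score loss of red fluorescence alongside GFP, against medium alone and hemolymph from iron-depleted donors. In these cultured glands, iron-fed donors' hemolymph substantially reduces red yet leaves no detectable GFP, so your stacks would miss the activity.

Ferritin is the likely carrier, since free iron fails and hemolymph from transferrin-1 knockdown donors still works, but the evidence for its uptake is indirect. If red fades, keep ferritin as a candidate, remove it from the hemolymph and repeat the culture. Name it as the carrier only if removal stops the rescue.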